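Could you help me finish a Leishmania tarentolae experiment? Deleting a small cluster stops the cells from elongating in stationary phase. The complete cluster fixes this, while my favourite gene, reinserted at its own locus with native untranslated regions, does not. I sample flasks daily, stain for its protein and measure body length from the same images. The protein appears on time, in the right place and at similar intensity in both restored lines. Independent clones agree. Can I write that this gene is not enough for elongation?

Results like yours arise when a deletion removes several contributors to a process and the add-back supplies only one. Its protein returns, but something else in the missing region is still needed. That is the right reading here.

I would hesitate if you had scored development in sand flies and relied on flask samples for expression. A construct can produce protein in culture yet show only transcript in the gut, leaving the gene's ability untested. Your lengths and protein signals come from the very same cultured cells, so there is no change of environment to account for.

I would finish the work in the usual way. First, summarise body length for each flask at each time, using flasks as replicates. Next, estimate how the single-gene clones differ from the deletion and the complete-cluster line, with confidence intervals so that any partial rescue is visible. Then plot protein intensity alongside length.

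You can write, "The gene was properly expressed but was not sufficient to restore elongation of the cluster mutant in stationary culture." You need no further expression controls for that sentence.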